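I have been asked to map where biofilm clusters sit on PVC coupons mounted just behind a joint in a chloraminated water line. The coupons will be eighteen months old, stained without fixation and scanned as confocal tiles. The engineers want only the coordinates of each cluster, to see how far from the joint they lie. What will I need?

Old clusters like these can look empty inside, and their biovolume can miss a rise in cells. If I were being asked about population growth, I would give half of each coupon to counts and ATP.

But the engineers want positions, and a cluster's visible upper surface locates it however dark the middle is. Extra dye would add nothing to the map. I will stain normally, discard the bottom slices that glow on an identically stained sterile coupon, outline the clusters from above and record each centre's distance from the joint.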